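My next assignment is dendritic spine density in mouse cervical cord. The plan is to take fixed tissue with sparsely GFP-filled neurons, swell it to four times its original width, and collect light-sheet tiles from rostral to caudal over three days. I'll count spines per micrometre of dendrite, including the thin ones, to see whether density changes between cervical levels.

Thin spines hold very little GFP, so they'll be the first things I lose if signal drops. In expanded mouse cord imaged for days in plain deionized water, it does drop. I could end up reporting fewer caudal spines just because I reached them on day three.

So the water needs 1% (w/w) EDTP, or Quadrol, both during expansion and on the microscope. That means 5 g in every 500 g of finished solution. GFP in this preparation then fades less, with no obvious decline across three or four days. It can still bleach, so I'll use only as much light as thin spines require.

My denominator needs attention too. I'll measure the gel and its expansion factor with EDTP present before converting dendrite lengths, and check the refractive index while I'm there.

For cortex or a different fluorophore, I'd first compare fading in treated and untreated slices. For these GFP cords, I'm making enough 1% EDTP to cover every expansion wash and the chamber.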